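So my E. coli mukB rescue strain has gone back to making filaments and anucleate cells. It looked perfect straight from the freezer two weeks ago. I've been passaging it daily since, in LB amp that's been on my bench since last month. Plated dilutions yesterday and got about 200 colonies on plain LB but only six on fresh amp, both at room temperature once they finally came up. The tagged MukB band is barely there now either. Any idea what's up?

Your culture has almost certainly lost the rescue plasmid. Six colonies against 200 means only about 3% of the viable cells are still resistant, which explains both the faint band and the return of the mukB phenotype.

Ampicillin decays over weeks on the bench, and beta-lactamase from plasmid-bearing cells quickly destroys what remains. Daily passaging then gave plasmid-free cells many generations to accumulate, especially if the tagged MukB is costly to make.

I'd discard the passaged culture and old medium and restart:

1. Streak the original freezer stock on fresh plates with 100 µg/mL carbenicillin, which is more stable. Fresh ampicillin also works. Avoid the six survivors, since they may have picked up suppressors or plasmid changes.
2. Start each experiment from a single colony on a plate less than a week old, avoiding satellites. Add antibiotic from a frozen stock on the day, along with any usual inducer.
3. Keep overnights short, then pellet and resuspend in fresh medium before diluting, to remove released beta-lactamase.
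4. Check two or three clones by microscopy and blot, and repeat your paired plating. Keep those plates at room temperature again, because mukB null cells grow poorly when warm and you would underestimate loss. You want roughly equal counts, normal cells and the band back.
5. Freeze several vials of a good clone so that you never need to passage it.

If the fresh culture stays resistant but the band fades, miniprep and sequence the whole plasmid to look for a damaged insert or promoter. If it keeps losing the plasmid despite fresh selection, reduce expression, move to a low-copy vector with its own partition system and a different marker, or put the tagged gene at the native locus, which is best for long experiments.

Repeat any measurements you need from the passaged cultures, since they probably came from a changing mixture of rescued and mutant cells.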